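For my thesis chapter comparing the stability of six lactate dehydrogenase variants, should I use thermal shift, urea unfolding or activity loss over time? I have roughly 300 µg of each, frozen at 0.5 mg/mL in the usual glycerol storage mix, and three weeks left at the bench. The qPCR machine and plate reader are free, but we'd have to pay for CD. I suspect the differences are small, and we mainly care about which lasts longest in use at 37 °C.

Use activity loss at 37 °C. It measures what you care about, needs little protein, and can reveal differences that melting temperatures miss.

- Exchange about 100 µg of each into your working buffer with spin columns, then remeasure concentration. Glycerol stabilizes LDH and could mask small differences.
- Incubate all six at the same concentration, ideally the one used in practice, or otherwise about 20 µg/mL. Tetramer dissociation makes stability concentration dependent. Use sealed, low-binding tubes to limit evaporation and adsorption.
- Run a pilot at 0, 1, 4, 24, 48 and 96 hours, then choose about eight points spanning two half-lives.
- Dilute samples into roughly 1 mM pyruvate and 0.2 mM NADH at pH 7.4, and measure initial rates at 340 nm.
- Spend week two on three independent incubations, with all variants side by side. Normalize to time zero and report half-lives with confidence intervals.

If little decays during the pilot, add a 45 to 50 °C series, bearing in mind that the ranking may differ at 37 °C.

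Thermal shift makes a cheap supporting figure: use 2 µg per well in triplicate, 5× SYPRO Orange and 1 °C per minute. I'd skip CD and urea, since LDH often unfolds irreversibly, undermining free energy estimates. That leaves week three for repeats.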